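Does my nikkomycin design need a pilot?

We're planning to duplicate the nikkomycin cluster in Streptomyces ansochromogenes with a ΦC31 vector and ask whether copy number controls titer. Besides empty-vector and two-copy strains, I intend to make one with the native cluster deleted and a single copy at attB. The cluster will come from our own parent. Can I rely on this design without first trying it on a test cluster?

Yes. Its value follows from what the strains have in common. Two-copy (D) and empty-vector (E) strains differ in both cluster number and location, so that pair alone is ambiguous. Your relocated strain (R) shares its copy number with E and its integrated construct with D. Thus R − E measures the relocated construct's gain, and D − R measures what the native copy adds.

Labs get different answers from this comparison, so let your main experiment decide the outcome for nikkomycin.

Put your effort into making R correctly. The deletion must cover every gene on the construct and abolish production. ΦC31 vectors can also land at secondary sites, so select clones by qPCR and junction PCR rather than by titer. Then grow several independent clones per genotype, with the parent, and compare distributions.

Assuming D beats E, an R level with D means one relocated copy is sufficient. An R partway up suggests that relocation and dosage each help. If R stays level with E, conclude that copy number raised your titer.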